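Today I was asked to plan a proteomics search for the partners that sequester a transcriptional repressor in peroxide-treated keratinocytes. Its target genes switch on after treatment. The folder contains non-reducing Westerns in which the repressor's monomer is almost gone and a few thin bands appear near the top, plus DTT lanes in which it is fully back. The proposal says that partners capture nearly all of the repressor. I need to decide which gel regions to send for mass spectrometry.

First I must separate the lysate without reductant and only then reduce it, to learn where the repressor actually ran. The proposal assumes that it moved upward. Yet those thin bands gained little of what the monomer lost, and most of the protein could remain at monomer size in a form the antibody misses. The DTT lanes would look the same in either case. A diagonal gel will distinguish them.

1. I will block free thiols with 100 mM NEM for five minutes before lysing treated and untreated cells.

2. I will spike the samples with ladder to trace the diagonal, run each slowly in two non-reducing lanes, and blot one directly.

3. The other lane gets cut out and soaked in 500 mM DTT for 15 minutes at 65 °C. I will vary the concentration to make sure recovery has plateaued.

4. Each strip then goes sideways onto a second gel, under reducing buffer, for electrophoresis and blotting.

5. From unsaturated signals on one scale, I will measure the diagonal monomer spot, D, and sum the spots level with it that came from larger species, C. The complexed share is about C/(C + D). Subtracting that from the fractional monomer loss on the direct blot roughly gives hidden monomer, provided untreated repressor was fully detectable monomer.

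For controls, I need unchanged repressor totals in reduced lysates, peroxiredoxin 1 falling below the diagonal, and reduced samples with and without NEM to test its effect on antibody binding.

If C dominates, I will send the upper regions. If D dominates, capture of nearly all the repressor is unsupported, and the monomer region deserves analysis for modifications too. The estimate will be rough because large complexes may enter poorly. Masking is inferred from qualitative evidence on one protein, so I cannot assume it here. Meanwhile, the proposal should claim only a DTT-reversible loss of monomer immunoreactivity and the appearance of larger species.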